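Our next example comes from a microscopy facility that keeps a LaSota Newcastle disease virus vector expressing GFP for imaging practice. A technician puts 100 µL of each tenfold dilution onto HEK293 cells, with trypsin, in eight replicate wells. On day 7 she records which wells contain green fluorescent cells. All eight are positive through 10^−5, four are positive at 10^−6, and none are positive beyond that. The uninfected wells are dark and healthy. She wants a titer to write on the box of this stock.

Calculate the titer from the plate she already has. The last fully positive dilution gives x = 5, and the positive fractions from that row onward sum to S = 1.5. With a log dilution step d of 1 and an inoculum V of 0.1 mL, x + d(S − 0.5) − log10(V) equals 7. She should write 10^7 TCID50/mL and note the cells and readout.

Why might you have hesitated? HEK293 cells can give falsely low titers when we judge a LaSota vaccine construct by cell damage. Infection may leave just a few rounded cells, and DF-1 cultures may look untouched. For that job we choose adherent Vero in serum-free VP-SFM and look for aggregates and a broken monolayer. We also avoid letting a well-behaved reporter vouch for a different construct.

But look at what she recorded. She counted green wells, and the reporter is the very virus whose titer she needs. An infected cell glows whether or not it changes shape, so faint damage costs her no positives. Her usual calculation stands.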